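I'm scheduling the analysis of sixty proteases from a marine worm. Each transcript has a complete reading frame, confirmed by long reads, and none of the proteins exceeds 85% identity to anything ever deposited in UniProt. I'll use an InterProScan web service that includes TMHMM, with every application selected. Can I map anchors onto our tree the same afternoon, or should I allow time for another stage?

Reply: Incomplete assemblies can lose terminal anchors, but your confirmed reading frames rule that out. You will, though, be treating a server's silence as a negative, which is unsafe if it recognises a query and returns a partial stored answer.

That is probably why online InterProScan, around 2013, could omit helices for sequences identical to UniProt entries, reportedly for licensing reasons. Such proteins looked soluble until recalculated or sent directly to a predictor, and on a tree they would suggest false anchor losses.

The omission needs an exact match, however. One changed residue was enough to escape it, and your proteins all differ by at least 15%, so there is no stored answer to retrieve. Submit them unchanged, count C-terminal helices beyond the catalytic domain as likely anchors, label those without an anchor "predicted soluble", and map them that afternoon.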